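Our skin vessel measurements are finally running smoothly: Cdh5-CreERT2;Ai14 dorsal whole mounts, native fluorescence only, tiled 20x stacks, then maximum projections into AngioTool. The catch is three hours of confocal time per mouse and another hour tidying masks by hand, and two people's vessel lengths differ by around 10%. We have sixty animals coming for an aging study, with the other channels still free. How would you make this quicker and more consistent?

I'd image less, automate the masks, and use a free channel for a vessel stain. Cdh5-CreERT2 labels lymphatics and can also label the perineurial sheath of nerves, so tomato alone may count both as blood vessels. Differing decisions about those tubes could explain some of your 10%, and changes in nerves or labeling efficiency with age could masquerade as vessel loss.

On two or three spare skins, including an old one, try far-red CD31 at about 1:100 to 1:200 for two or three days at 4°C in 0.3% Triton, with beta-III tubulin in green to identify nerves. If staining is even, segment on CD31 for the study and switch green to LYVE1 to exclude initial lymphatics. Batch staining adds little hands-on time. If penetration is poor, or you want perfused vessels specifically, inject about 100 µg of far-red tomato lectin intravenously five to ten minutes before collection.

For length and branching, 10x is usually enough. Start at 1 to 1.5 µm pixels and 4 to 5 µm steps, scanning bidirectionally without averaging. Take six to eight fields per mouse on a fixed grid with a random start, always in the same region of the back, which should take roughly 20 to 30 minutes. Subsample your existing tile scans first to see how many fields get within about 5% of the full result. A spinning disk is better if you need the whole area.

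Replace hand tidying with one Fiji macro for background subtraction, tubeness filtering, thresholding and small-object removal, followed by fixed AngioTool settings. If follicles or autofluorescence defeat it, train an ilastik classifier on both young and old skin. Project the superficial and deep plexuses separately, since overlapping vessels create false junctions.

Validate against about five mice measured at 20x, then lock the settings and exclusion rules, blind the filenames and mix ages within batches. Sample telogen skin throughout, because anagen increases vascularity and older mice cycle in patches.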